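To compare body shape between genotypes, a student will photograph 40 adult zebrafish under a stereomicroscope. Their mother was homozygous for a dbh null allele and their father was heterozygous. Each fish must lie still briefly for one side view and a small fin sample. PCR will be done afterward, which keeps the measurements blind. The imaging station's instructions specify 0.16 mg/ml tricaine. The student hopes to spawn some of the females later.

**Question 1. Which fish can be given the concentration posted at the station?**

None of them should receive it. All 40 should get 0.08 mg/ml from the outset, because adult dbh−/− fish often die after 0.16 mg/ml and survive half that amount. In this cross about 20 fish will be homozygous, and their normal development gives no warning of which ones they are. Anesthetizing them for a photograph exposes them to the same drug as ordinary genotyping does. Trying the posted dose on just one fish already carries an even chance of exposing a mutant.

**Question 2. How should the session be run?**

Stock volume is target concentration times bath volume divided by stock concentration. For a 300 ml bath, that is 0.08 × 300/4 = 6 ml of buffered 4 mg/ml stock, plus 294 ml of system water.

Focus the camera beforehand and take one animal at a time. Wait until it loses equilibrium and no longer reacts to a soft tail pinch, while still breathing regularly. Photograph and clip promptly, since this dose is not established for long procedures. Leave the bath unchanged for slow fish, as intermediate concentrations have not been shown to be safe. Any that remain responsive should recover unsampled while the student consults the veterinarian.

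Return each fish at once to fresh system water, irrigating the gills if breathing becomes irregular. Observe it until swimming is normal, again later that day, and the following morning.

**Question 3. What remains uncertain, and what needs care afterward?**

The doses reflect one laboratory's routine practice, and the mechanism is unknown. The student should log recovery times, genotype dead fish along with live ones, and see whether problems fall mainly on homozygotes, which would point to the procedure. Homozygous females are fertile, but adult homozygotes sometimes die around mating. Later spawning therefore calls for reserve females, minimal handling and a check afterward, with heterozygotes kept to preserve the line.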